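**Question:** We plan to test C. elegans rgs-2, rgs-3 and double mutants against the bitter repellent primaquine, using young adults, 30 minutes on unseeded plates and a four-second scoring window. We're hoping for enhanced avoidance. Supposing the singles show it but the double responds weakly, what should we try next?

**Best answer:** Your most impaired strain gets no longer to adjust than the milder ones, and a single look can't separate late from absent. In certain yeast mutants, dye travels unusually slowly to the digestive compartment, for unknown reasons, so the standard wait can make that compartment look fragmented. Your double might likewise be caught midway and mislabeled insensitive.

With quinine, the singles pass from apparently defective to hypersensitive by 30 minutes off food, but the double takes 45–60, so equal waits can point the wrong way. I can only suspect this for primaquine. To find out, run every genotype at 10, 30, 45 and 60 minutes, with fresh worms and wild type each time. Use buffer, a dilute dose and a strong one, and go longer if the double is still improving.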